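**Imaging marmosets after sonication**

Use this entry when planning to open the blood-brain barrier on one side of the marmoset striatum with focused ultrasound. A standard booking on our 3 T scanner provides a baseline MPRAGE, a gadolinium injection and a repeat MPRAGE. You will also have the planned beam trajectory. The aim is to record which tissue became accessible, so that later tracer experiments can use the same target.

A post-contrast image brightens where gadolinium shortens T1, both in tissue it has leaked into and in vessels still carrying it. In the deep gray matter of macaques at 3 T, leakage can be hard to discern on MPRAGE but form clear spots on T1-SPACE, a 3D variable-flip-angle turbo spin echo. Its darkening of moving blood may help, or it may be more responsive to small amounts of agent. Allow for the same risk in marmosets, and test it.

1. **Book time for both sequences.** This matters most, because MPRAGE alone might miss an opening.
2. **Start from the macaque settings.** These are TR 700 ms, TE 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. Check that they suit the smaller head and coil.
3. **Collect anatomy and any oxygenation scans before contrast.** Gadolinium alters them, and baseline MPRAGE remains the registration reference.
4. **Inject about 2.5 hours after sonication.** The macaque volume is 0.2 mL/kg. Confirm the dose with the veterinarian, since formulations differ in concentration. Keep the wait before scanning constant, because enhancement changes over time.
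5. **Register, then draw around enhancement by hand along the beam.** View each spot in three planes and beside the untreated hemisphere. Slow veins can look bright, and capillary signal may persist.
6. **Compare the scans in two to four scheduled sessions.** Different labs get different results, and SPACE is not proven to outline more accurately. Match resolution, keep durations close and alternate the order. Assess target-versus-mirror contrast-to-noise, blinded tracings and false spots on the untreated side.
7. **Repeat at equal post-injection delays if the winner tracks the order.** Timing could otherwise pass for a sequence advantage.
8. **Choose the outlining scan.** Use SPACE if it wins both first and second. After a tie or loss, keep MPRAGE, subtracting the baseline and masking vessels where necessary.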